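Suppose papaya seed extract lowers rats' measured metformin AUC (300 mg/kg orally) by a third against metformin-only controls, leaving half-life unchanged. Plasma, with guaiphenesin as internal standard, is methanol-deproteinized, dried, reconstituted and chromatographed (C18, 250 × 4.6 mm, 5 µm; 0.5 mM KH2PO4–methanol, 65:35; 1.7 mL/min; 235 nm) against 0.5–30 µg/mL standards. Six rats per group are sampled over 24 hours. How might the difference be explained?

Oral AUC is the absorbed dose divided by clearance, but first we should ask whether the assay could create this drop. Metformin is a very polar cation, so on C18 with 35% methanol it may elute near the solvent front, at roughly 1.5 minutes. With only 0.5 mM phosphate, residual silanols may retain it longer, though variably. Plasma components absorbing at 235 nm could therefore overlap it. However, background shared by both groups would shrink the percentage difference, and extract components under the peak would raise the treated group's values. Overlap could distort absolute AUCs, but it explains this fall poorly.

Could an extract metabolite hide under guaiphenesin instead? It would have to enlarge that peak by about half across the main sampling times, which is unlikely and easily seen in the raw areas.

Our likeliest explanation is that the extract reduces metformin absorption, through binding in the gut, altered transit or inhibited intestinal uptake. The unchanged half-life argues against faster clearance, although slow absorption can govern metformin's terminal slope. We would inspect blank plasma chromatograms and internal standard areas, then compare urinary recovery or intravenous exposure to confirm the mechanism.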